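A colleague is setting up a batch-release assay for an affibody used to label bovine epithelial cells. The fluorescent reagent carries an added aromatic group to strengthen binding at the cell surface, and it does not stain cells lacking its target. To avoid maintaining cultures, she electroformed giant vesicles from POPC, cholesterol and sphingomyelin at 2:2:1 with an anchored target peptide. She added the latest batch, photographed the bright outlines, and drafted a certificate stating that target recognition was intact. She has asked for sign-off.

The certificate should wait, because a batch that had lost recognition might also pass. An aromatic group can attach a protein directly to an uncoated bilayer. Cholesterol tends to make this worse despite tightening lipid packing. Clean target-negative cells offer little reassurance, as they have a glycocalyx that probably blocks the interaction.

She should leave out the peptide and prepare a series containing 0 to 5 mol% DSPE-PEG2000. For x mol% PEG-lipid, POPC and cholesterol are each 0.4(100−x) mol% and sphingomyelin is 0.2(100−x) mol%. At the release-test concentration, she should record equatorial brightness relative to background on no fewer than 20 vesicles per mixture. The assay should use the first level at which the reagent falls to the baseline of affibody lacking the aromatic group. Around 3 mol% is plausible, but the supporting evidence concerns one Fab, so she must establish it for this scaffold.

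She can then restore the peptide at one per 250 lipids before electroformation. A batch passes if it outlines those coated vesicles while leaving peptide-free and binding-site alanine-mutant versions dark. She should verify that pattern against cells with and without target before retiring the cultures.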